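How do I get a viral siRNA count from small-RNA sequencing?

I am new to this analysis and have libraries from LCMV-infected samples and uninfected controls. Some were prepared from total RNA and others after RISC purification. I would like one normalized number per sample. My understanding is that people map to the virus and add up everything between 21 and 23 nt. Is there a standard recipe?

Use a soft-clipping aligner and keep a separate tally of reads that start at a viral terminus with a non-templated G. LCMV produces these in abundance, apparently largely without Dicer. Their main length is 20 nt, but longer versions land in your window, and RISC purification does not clear them.

Map 18–32-nt reads against host and full-length viral segments together, counting each multimapper once. Permit up to three clipped bases and add them back when measuring length, or these reads will look one base short. End-to-end mapping can lose them or treat the G as an ordinary mismatch.

Search all four segment ends, remembering that reverse-strand records show a final C and that some references already include the base. Don't mask the ends, because probable siRNAs accumulate there too.

Your number is the remaining 21–23-nt viral reads, from both strands, per million host miRNA reads. Give the unfiltered version alongside it, as the filter is an inferred precaution and could remove genuine products. Say "candidate siRNA-sized reads" if a two-strand peak near 22 nt is missing.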